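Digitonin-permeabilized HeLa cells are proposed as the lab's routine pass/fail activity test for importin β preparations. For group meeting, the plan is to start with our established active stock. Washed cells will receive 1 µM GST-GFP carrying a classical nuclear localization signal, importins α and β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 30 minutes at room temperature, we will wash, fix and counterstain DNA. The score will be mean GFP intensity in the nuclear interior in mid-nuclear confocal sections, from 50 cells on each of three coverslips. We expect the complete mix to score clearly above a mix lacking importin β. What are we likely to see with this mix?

The score registers GFP that remains inside the nucleus after washing and fixation, so the first issue is whether anything besides import could put it there. GST-GFP dimerizes to roughly 110 kDa, too large for much passive entry in 30 minutes. Nuclei with damaged envelopes could admit it, but would not actively concentrate it and would lose most of it during washing. Cargo merely docked at pores would also depend on importin β, but it forms a rim, which interior measurements in mid-nuclear confocal sections exclude.

Could active importin β nevertheless give no signal? Importin α is present to bridge it to the cargo, and Ran and NTF2 replace the soluble factors lost on permeabilization. The exchange factor RCC1 stays on chromatin, while a pool of RanGAP stays on the pores. With the energy system maintaining nucleotide triphosphates, nuclear RanGTP should release cargo and recycle the receptor. The buffer supplies suitable salt, magnesium and reducing conditions. Depletion of the export factor CAS could slow importin α recycling, but added importin α supports import without needing to be reused. Once delivered, the cargo is too large to escape appreciably during a wash.

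The contrast could also narrow if endogenous importin β survives washing and supports import in the omission control. Some such background is plausible, but washing removes most of the soluble pool, and the remainder should move much less cargo than a replenished system. Starting with a known active stock measures exactly this margin, and three coverslips should be enough to reveal a large difference.

The likely result is clear nucleoplasmic fluorescence with the complete mix, perhaps with some rim staining and darker nucleoli, against dim nuclei without importin β. The experiment should go ahead as planned.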